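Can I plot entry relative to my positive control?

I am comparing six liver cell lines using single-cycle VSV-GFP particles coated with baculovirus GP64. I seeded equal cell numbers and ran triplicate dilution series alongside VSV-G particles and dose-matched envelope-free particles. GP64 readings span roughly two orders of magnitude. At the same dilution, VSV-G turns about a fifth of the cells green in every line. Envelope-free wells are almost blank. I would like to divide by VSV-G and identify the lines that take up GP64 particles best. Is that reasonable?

Yes, keep all six lines and divide by VSV-G as you planned.

That calculation causes trouble when a line is poor at VSV-G-mediated entry in particular. Such a line may still admit another glycoprotein efficiently, so dropping it loses a real positive, and dividing by its weak control exaggerates its score. Your control reaches about a fifth of the cells everywhere. That is well above background and far enough from saturation that a ceiling cannot be hiding large differences. Every line supports the core, and you are dividing by nearly the same number each time.

Here is how to finish the analysis.

1. Set a detection threshold for each line from its replicate envelope-free wells.
2. Choose GP64 wells above that threshold where the signal still falls with dilution. If a line is saturated throughout, repeat at a tenfold lower dose, going lower if necessary.
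3. Convert each green fraction p to m = −ln(1 − p), which allows for cells receiving more than one infectious particle. Do this for the control and background wells too.
4. Calculate T = (m − m_background)/v for each envelope, with v as the volume of undiluted stock added.
5. Plot T_GP64/T_VSV-G on a logarithmic axis with the replicate spread. Include the VSV-G values so readers can see how even they are.
6. Read any GP64-negative condition again later, for example at 72 hours. If it stays negative, plot its detection limit as an upper bound.

Small fluctuations in your denominator cannot explain a hundredfold range, although they could swap two closely ranked lines. Treat those as tied unless repeats separate them. The absolute ratio also depends on the strength of the two stocks, so use the same preparations throughout. You can then take the highest-scoring lines forward.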